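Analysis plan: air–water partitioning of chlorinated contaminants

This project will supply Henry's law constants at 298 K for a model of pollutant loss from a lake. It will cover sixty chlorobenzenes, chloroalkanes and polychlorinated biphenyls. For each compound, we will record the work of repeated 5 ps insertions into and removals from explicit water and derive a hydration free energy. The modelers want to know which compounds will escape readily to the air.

Switches will follow an enveloping distribution sampling (EDS) path with negative smoothness. Conventional linear coupling loses more work to dissipation at this speed, particularly for solutes as large as the biphenyls. The added error can be about 2 kJ/mol, roughly a factor of two in a Henry's constant.

Equilibrium runs of the noninteracting (A) and solvated (B) states will provide starting frames and the means μ and standard deviations σ of U_B−U_A. Lennard-Jones and electrostatic interactions will remain soft-core. As λ moves between 0 and 1, the potential will be

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)],

where E = (1−λ)μ_A + λμ_B and, initially, s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

Work from both directions will be combined by the Bennett acceptance ratio. Adding the final offset, μ_B, gives ΔG_hyd, and the dimensionless air-to-water constant is exp(ΔG_hyd/RT).

We anticipate accuracy approaching 4 kJ/mol for most compounds, or about fivefold in the constant. All sixty will be screened with EDS, and any whose predicted fate changes within that margin will be rerun at 10 ps, which gives equilibrium-quality results on either path.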